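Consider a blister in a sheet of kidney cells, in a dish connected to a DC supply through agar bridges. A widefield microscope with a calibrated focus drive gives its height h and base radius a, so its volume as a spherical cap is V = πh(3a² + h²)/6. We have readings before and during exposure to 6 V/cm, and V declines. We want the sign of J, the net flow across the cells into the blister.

Conservation gives dV/dt = J − L, where L is leakage. The field also drives sheet migration, which probably opens the rim and raises L. Falling volume therefore implies only L > J, even when J is positive.

To isolate J, we must remove migration. Titrate the PI3K inhibitor LY294002, near 25 µM, to zero drift. Retain only blisters whose tracked surroundings stay within sham motion. Absent other leaks, dV/dt ≈ J, which we compare with drug-treated shams.

Expect J > 0, as in cysts of opposite polarity. Rim leakage is unproven, so check that dV/dt turns positive as local speed falls.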